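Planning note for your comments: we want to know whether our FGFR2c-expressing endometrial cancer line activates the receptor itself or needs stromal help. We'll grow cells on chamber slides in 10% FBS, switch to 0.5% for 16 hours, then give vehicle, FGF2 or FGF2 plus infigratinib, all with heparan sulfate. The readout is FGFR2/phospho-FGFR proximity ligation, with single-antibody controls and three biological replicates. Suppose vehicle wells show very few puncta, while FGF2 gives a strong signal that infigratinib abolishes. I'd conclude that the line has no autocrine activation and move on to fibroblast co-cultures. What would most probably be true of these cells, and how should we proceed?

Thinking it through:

A strong FGF2 response abolished by infigratinib would show that the receptor is functional and that the assay detects its kinase activity. Failed antibodies or absent receptor therefore cannot explain the quiet vehicle wells. Soluble heparan sulfate can compete for ligand at the cell surface, but it evidently permits signaling by added FGF2, making it a lesser concern.

The remaining issue is whether the preparation preserves an autocrine loop. Sixteen hours in 0.5% serum is meant to lower background, but it also changes what the cells produce. FGF2 expression is responsive to serum in many cells, and starvation reduces protein synthesis generally. Changing the medium additionally discards ligand that has accumulated. The vehicle wells could thus be quiet because the protocol has turned down the very ligand supply being tested, although reports differ and some FGF loops in other cell types continue without serum. Added FGF2 bypasses that supply, so the positive control would look perfect either way.

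The result would establish only that starved cells have little receptor activity and remain responsive to ligand. FGFR2c binds several FGFs that carcinoma cells can make, including FGF2 and FGF9, so expression of this isoform in an epithelial tumor makes a loop plausible. On balance, these cells are probably ligand dependent and may well supply their own ligand during normal growth, although that second inference is much less certain.

Before starting co-cultures, repeat the proximity ligation on cells left in 10% FBS for about 48 hours without a medium change, with and without infigratinib. Include starved cells briefly exposed to fresh 10% FBS to test whether serum itself activates the receptor. If the unstarved cells show inhibitor-sensitive puncta beyond that control, knock down their most abundant FGFR2c ligand to establish the source. If they also remain quiet, moving to fibroblasts is justified.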